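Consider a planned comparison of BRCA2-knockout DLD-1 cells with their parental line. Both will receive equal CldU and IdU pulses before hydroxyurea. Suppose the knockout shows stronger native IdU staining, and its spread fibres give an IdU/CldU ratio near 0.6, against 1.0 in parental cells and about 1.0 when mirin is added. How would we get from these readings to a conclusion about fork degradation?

Start with what produces a visible tract. A fork moving at speed v during a pulse of duration t labels a length vt. Equal pulses therefore give a ratio near one. If stalling removes a visible length d from the second tract, the ratio becomes R = (vt − d)/vt. Relative to an undegraded control, the fraction lost is 1 − R/R₀, where R₀ is the control ratio.

This calculation counts only degradation that shortens the visible tract. It can miss a defect when nascent single-stranded DNA rises but tracts stay full length, as in hydroxyurea-treated MRC5SV40 fibroblasts under RAD52 inhibition. That combination calls for comparing direct spreading with mock and S1 nuclease digests.

Here, however, the ordinary tracts would already be shorter: 1 − 0.6/1.0 = 0.4, or about 40% of the IdU length. Restoration by the MRE11 inhibitor mirin supports MRE11 dependence, as is familiar in BRCA2-deficient cells. Staining and length agree, and no digest is needed to detect the loss. Use conventional spreads and report such a result as mirin-sensitive fork degradation.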